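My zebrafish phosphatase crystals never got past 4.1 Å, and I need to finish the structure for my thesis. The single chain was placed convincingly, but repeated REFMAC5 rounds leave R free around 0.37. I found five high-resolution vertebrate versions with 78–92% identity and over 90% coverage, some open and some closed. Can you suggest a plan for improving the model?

Check whether your jobs generate riding hydrogens, and turn them off with MAKE HYDROGEN NO. People keep them because they introduce no parameters, but at such low resolution REFMAC5 normally pays about half a percentage point in R free. Use automatic X-ray weighting too, as a cautious fixed weight usually loses a little more.

Next, rank your five structures by global plus local r.m.s.d. to your model. Make ProSMART restraint sets from the nearest one, two and three, the farthest one, two and three, and all five. A different conformation sometimes rescues a poor start.

Give each set two consecutive runs. The first has 40 cycles of homologue restraints alone, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The second has 20 cycles of jelly-body restraints alone, at sigma 0.01, so the model can relax away from the reference.

Judge the results on both R free and MolProbity percentile, remembering that the winning R free is slightly flattering. If everything stalls, redo molecular replacement with another conformation.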